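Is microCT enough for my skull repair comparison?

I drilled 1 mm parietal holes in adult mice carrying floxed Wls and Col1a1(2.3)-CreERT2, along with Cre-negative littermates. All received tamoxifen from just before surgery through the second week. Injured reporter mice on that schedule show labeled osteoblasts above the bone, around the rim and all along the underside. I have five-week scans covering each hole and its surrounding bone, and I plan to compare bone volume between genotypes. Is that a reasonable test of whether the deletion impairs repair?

Best answer: New bone in these defects forms at three sites, with roughly 60% on the dural surface, 30% at the leading edge and 10% on the outer surface. A pooled scan measurement adds them together. That causes trouble with a driver such as SMA-CreERT2, which barely reaches the dural side, because untargeted bone can swamp a real local loss. You would then trace each site separately on sections and make the labeled sites primary.

Your reporter shows recombination at all three sites, as expected of a broad osteoblast driver. There is no large untargeted compartment to dilute the effect, so go ahead with microCT.

Apply the same volume of interest and threshold to every scan, with genotypes concealed. Keep the surrounding bone in that volume, since repair also occurs on the surfaces beside the hole. Take one bone volume per mouse and report the genotype difference with its confidence interval, adding defect closure as a supporting measure. You do not need separate tracing to answer this question.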